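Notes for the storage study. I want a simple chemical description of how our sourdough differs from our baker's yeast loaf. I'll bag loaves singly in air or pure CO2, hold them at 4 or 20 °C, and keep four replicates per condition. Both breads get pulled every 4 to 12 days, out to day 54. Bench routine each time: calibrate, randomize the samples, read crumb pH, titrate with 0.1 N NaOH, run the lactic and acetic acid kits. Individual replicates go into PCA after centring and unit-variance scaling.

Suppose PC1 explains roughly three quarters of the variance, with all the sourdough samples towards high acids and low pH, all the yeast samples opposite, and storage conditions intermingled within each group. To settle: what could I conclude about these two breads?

Let's follow the acids. Sourdough bacteria make lactic and acetic acid, whereas a yeast dough accumulates much less. In the oven, lactic acid stays and some acetic acid escapes, so we measure what survives baking. In the bag, acids can migrate into the crust, drying can concentrate them, and mould can consume them, especially in air at 20 °C. We should flag spoiled loaves, but changes large enough to rival the bread difference would pull those samples out of their groups.

Could CO2 masquerade as fermentation acid? It dissolves in moist crumb, and whatever survives homogenizing consumes NaOH. However, both breads receive it, the kits don't detect it, and the atmospheres intermingle, so its contribution looks small. Extraction leaves a little acid in the solids, and an L-only kit would miss D-lactate, but that would chiefly understate the sourdough's lead. Finally, scaling weights four related measurements equally, so a large PC1 is natural.

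We can conclude that our sourdough has more lactic and acetic acid, higher titratable acidity and lower pH, and that this difference dominates the measured variation across the storage conditions tested. We should report those differences in their original units. Smaller storage effects may still appear within each bread or on later components.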